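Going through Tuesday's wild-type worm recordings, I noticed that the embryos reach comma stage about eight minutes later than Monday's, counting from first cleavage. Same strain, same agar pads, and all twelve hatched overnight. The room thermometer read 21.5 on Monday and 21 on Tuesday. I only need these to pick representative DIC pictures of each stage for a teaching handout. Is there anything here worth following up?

No, this is normal variation. Comma stage comes roughly six to seven hours after first cleavage at these temperatures, so eight minutes is a difference of about 2%. A room half a degree cooler can easily account for that, and comma develops gradually enough that your call can shift by several minutes anyway. With all twelve hatching, you can happily use pictures from either day.

For the handout:

- Choose frames by shape and clarity. A useful series is two-cell, four-cell, gastrulation, bean, comma, 1.5-fold, twofold and threefold.
- Give rounded times, labelled as approximate minutes after first cleavage at about 21°C. Some published timelines count from fertilization or use another temperature, which can confuse students comparing them.
- Put anterior to the left and, for side views, dorsal up. Keep the same crop size throughout and include a 10 µm scale bar.
- Use a central focal plane for early stages, where nuclei matter most, and a side view showing the tail from comma onward. Embryos start twitching shortly before twofold, so step through neighbouring frames to find a sharp one.

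If you will hand out paper copies, print a test page first, since DIC detail often needs a little extra contrast to survive the printer.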